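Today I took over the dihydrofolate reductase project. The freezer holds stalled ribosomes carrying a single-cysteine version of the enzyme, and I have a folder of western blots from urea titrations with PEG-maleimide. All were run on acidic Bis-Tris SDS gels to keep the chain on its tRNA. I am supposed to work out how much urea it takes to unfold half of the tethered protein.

Ordinarily I would read every lane at one height, but peptidyl-tRNA can run lower after intermediate urea despite the SDS, so I could lose signal or imagine cleavage. That is only established for one protein system, so I'll check mine. I'll incubate a series without PEG-maleimide, then run each sample with and without RNase A digestion. If digestion levels the row, the dip depends on tRNA and isn't my unfolding transition. If it doesn't, I'll check for incomplete digestion, proteolysis or gel distortion. Then I'll box each lane separately and take the midpoint from labelled fractions.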